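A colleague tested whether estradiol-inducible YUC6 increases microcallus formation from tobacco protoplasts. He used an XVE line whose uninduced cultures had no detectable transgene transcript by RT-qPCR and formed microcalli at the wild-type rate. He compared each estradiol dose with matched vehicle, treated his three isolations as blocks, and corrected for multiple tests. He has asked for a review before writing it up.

Keep the comparison with vehicle and write it up as planned. It would be misleading if the construct leaked enough YUC6 to raise microcallus formation without estradiol, because the control would then conceal part of the gene's benefit. In that case, the main test would have to be against identically treated wild type at every dose, including none. This line, however, shows neither transgene expression nor altered growth before induction. Its vehicle wells represent the off state, so he can report each dose's effect against them, with confidence intervals.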